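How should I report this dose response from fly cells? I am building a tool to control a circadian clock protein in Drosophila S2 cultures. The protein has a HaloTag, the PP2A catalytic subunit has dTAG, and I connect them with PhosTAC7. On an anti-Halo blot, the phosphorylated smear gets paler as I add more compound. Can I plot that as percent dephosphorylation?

Not yet. Dephosphorylation should move signal downward while preserving its total, whereas chloroalkane bridges can deplete Halo fusions. Whether yours is affected needs testing. Repeat the titration with matched active phosphatase, inactive phosphatase and dTAG alone, dividing the complete smear by a loading control. Paling everywhere indicates depletion, while a downshift requiring compound and active enzyme indicates dephosphorylation. If it only pales, try bromoTAG and dTAG joined by non-covalent BDPIC. That swap lets PPP2CA dephosphorylate TFEB in human cells, but validate it afresh for your clock protein.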